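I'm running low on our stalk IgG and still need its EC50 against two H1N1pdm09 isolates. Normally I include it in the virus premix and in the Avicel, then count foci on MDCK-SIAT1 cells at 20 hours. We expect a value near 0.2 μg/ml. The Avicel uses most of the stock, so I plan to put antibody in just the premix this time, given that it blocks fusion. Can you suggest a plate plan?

Keep the antibody in the Avicel, and economize on the premix if you must. Foci become countable only by spreading, and a stalk antibody can do most of its work during that stage. Your proposed change could raise the apparent EC50 about tenfold, whereas dropping the premix may barely move it.

Adsorb virus to confluent 24-well monolayers for one hour at 37°C, targeting 30 to 60 foci per well. Replace it with 0.5% Avicel containing eight threefold dilutions, from 10 down to about 0.005 μg/ml final. Stain for nucleoprotein at 20 hours and count clusters of at least five cells. Calculate inhibition as 100 × (1 − treated foci / untreated foci), and fit it against log concentration.

The evidence behind this shortcut is narrow, so first run one isolate in triplicate beside your normal procedure. Include a premix-only series reaching 20 μg/ml to see what removal costs. Adopt overlay-only dosing if its EC50 matches the normal one within replicate variation, and record the timing and cluster cutoff.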